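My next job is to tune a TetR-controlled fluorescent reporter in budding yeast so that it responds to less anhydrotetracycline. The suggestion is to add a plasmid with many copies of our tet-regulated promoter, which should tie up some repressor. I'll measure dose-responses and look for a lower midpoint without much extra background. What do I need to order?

I should order two designs at matched operator count: the promoter repeats and an array of operators alone. In E. coli, bare operators are the stronger TetR decoy, so copying the promoter could give me less effect per site. Yeast is a different host, which makes that a good first bet that I need to check.

For the bare version, I'll use varied 10–30 bp spacers, omit core promoter elements and put a yeast terminator downstream. Both designs go on one backbone. The empty vector will be my baseline, because it could change growth or fluorescence by itself.

I'll run full dose-responses for all three and compare background, fold induction and midpoint. Then I'll vary the length of the stronger design, starting small. In bacterial TetR sensors, the midpoint falls over the first few dozen repeats, but added sites also raise leak and eventually flatten the response. I therefore won't assume that longer is better, or quote a midpoint from a nearly flat curve. I'll keep the fewest sites that reach the target dose with tolerable background.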